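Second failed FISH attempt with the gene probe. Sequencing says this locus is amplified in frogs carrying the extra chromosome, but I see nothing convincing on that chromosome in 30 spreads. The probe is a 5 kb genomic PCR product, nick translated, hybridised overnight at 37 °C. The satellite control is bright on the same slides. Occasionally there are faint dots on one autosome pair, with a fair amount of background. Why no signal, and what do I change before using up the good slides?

My best bet is that the target is too small at any one site. Sequencing counts copies without locating them, and dispersed 5 kb copies are marginal for conventional FISH. The autosomal dots may be the parent locus. Your satellite shows that hybridisation works, but says little about sensitivity.

Next likeliest is that repeats in the genomic probe, or poorly sized fragments, bury the signal in background. The extra copies could also be partial, or have lost or diverged introns, leaving little for your probe to bind.

Before using the good slides, I would do the following:

- Plot carrier versus noncarrier depth across the probe and its flanks. A modest gain points to sensitivity, while a gain over only part calls for redesign. An exon-only gain could mean retrocopies or complete copies with introns too divergent for short reads to align. In that case, amplify between exons from carrier DNA, sequence the products and use the extra copy as your probe.
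- Screen the sequence for repeats, then pool repeat-free products covering 10 to 20 kb, if the amplified region allows.
- Check that labelled fragments run at 200 to 500 bp.
- On spare slides, try 100 to 200 ng of hapten-labelled probe for 48 hours, with and without a 20 to 50-fold excess of frog Cot-1 DNA. Improvement with blocking implicates repeats.

Move to the good slides once the autosomal locus shows reliably on both chromatids. If it stays faint, use tyramide amplification. Should the extra chromosome remain blank, PCR on microdissected chromosomes can test the location independently.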